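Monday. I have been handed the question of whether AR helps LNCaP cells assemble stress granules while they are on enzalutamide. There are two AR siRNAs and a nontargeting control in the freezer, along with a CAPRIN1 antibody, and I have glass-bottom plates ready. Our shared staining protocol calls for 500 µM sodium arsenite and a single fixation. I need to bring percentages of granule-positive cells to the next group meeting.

I am looking for a delay, and anything much above 100 µM would erase it. A day of 10 µM enzalutamide should let about 20 µM arsenite induce granules, although neither does so alone. That threshold may differ in our stock, so I will titrate control cells with and without drug and keep the lowest dose that works only in combination. There I will compare both siRNAs with the control at 30, 60 and 75 minutes. I expect knockdown cells to lag early and catch up around 75, so one late fixation would mislead me.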